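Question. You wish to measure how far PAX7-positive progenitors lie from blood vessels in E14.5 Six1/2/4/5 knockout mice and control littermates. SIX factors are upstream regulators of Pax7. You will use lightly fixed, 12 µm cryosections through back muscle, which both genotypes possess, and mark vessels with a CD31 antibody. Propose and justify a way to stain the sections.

Model answer. The obvious worry is that these mutants lack limb muscle, but the sections come from the back, where muscle remains.

The subtler difficulty is that the objects to be measured are identified by a product of the disrupted pathway. Cells that run short of their identifying molecule stop being recognised, though still present. Isolated neutrophils, for instance, shed the enzyme by which some blood analysers know them, and are undercounted.

Here the deletion probably leaves each progenitor with less PAX7. The vessels could appear to have no progenitors around them, and the mutant distances would be lost.

Success in littermates therefore cannot justify the method. Citrate and Triton are sufficient only for controls, and the mutant cells are known, from limited observation, to need acetone. Treat for 10 minutes at −20°C, air-dry for 10 minutes, block, and apply primary antibodies overnight at 4°C. Pilot acetone, citrate and their combination on serial mutant sections with no-primary controls, checking that CD31 staining survives. Adopt for both genotypes the version that shows mutant PAX7 nuclei most clearly.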